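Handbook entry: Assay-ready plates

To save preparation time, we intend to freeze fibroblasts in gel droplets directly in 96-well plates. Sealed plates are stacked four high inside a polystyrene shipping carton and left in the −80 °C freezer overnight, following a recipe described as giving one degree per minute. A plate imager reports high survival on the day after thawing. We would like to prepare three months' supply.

Nothing regulates this carton's cooling except its walls and contents. Even purpose-built containers sharing a rating can vary about threefold in cooling time.

1. Log probes in medium-filled edge and centre wells of a complete stack, about four times, because the recipe cannot tell you your rate.
2. Adjust insulation until −10 to −40 °C takes about 30 minutes, since faster cooling risks injury.
3. Compare thawed and unfrozen plates at 24 and 96 hours before stocking up. Early imaging can miss damage that appears as weak secretion, halted growth and late death.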